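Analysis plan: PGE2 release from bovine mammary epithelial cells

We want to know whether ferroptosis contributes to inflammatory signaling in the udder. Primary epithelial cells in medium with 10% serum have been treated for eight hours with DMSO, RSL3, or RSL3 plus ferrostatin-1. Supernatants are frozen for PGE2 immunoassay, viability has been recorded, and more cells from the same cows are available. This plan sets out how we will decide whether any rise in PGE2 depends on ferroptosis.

The natural first test is whether co-treatment returns PGE2 to the DMSO level. We will not rely on it, because ferrostatin-1 can lower prostaglandin output in healthy cells, and that drop could cancel an intact response to RSL3.

We will instead run vehicle (V), RSL3 (I), ferrostatin-1 alone (F), both drugs (IF) and cell-free medium (M) together, matching serum and time and recording cell numbers and death. F/V will estimate basal suppression, whose size in these cells is unknown. F must exceed the quantification limit.

The primary test is the RSL3-by-inhibitor interaction in a two-way ANOVA on log concentrations, blocked by cow. An IF/F near one and clearly below I/V will indicate blockade beyond the basal effect. Similar ratios will leave dependence unresolved. We will report confidence intervals and absolute concentrations.

Net release requires I to exceed both V and M, since dying cells may simply stop consuming serum oxylipins. A positive result will be checked with a second inducer and with FSP1 overexpression, judged against its own uninduced baseline.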